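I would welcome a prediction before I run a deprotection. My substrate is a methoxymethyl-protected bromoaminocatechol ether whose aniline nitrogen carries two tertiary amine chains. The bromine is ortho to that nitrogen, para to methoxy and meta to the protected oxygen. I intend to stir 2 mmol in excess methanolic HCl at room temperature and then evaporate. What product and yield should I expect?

Most people would ask whether the methyl ether will be cleaved too, but that takes far harsher conditions than your room-temperature acid.

A subtler issue is that an electron-rich molecule offers a reagent several places to react, so one intended product can become a family. With a close relative of your compound, HCl gives some debrominated material and some aryl chloride, probably by protonating the carbon that holds bromine. That relative needs HBr, generated from acetyl bromide, and is isolated as the hydrobromide.

Its vulnerability, however, goes with having bromine para to the emerging hydroxyl and ortho to the amino group. Your bromine is meta to the hydroxyl and para to methoxy, which makes yours the isomer known to tolerate methanolic HCl. Go ahead as written, confirm conversion and evaporate. Expect the hydrochloride of the bromophenol, in nearly quantitative yield.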